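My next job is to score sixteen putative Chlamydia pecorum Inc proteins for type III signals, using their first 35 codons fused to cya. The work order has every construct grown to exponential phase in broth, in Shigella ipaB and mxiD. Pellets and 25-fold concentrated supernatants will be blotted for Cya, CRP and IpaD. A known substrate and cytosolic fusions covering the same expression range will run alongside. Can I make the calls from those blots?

The calls that could mislead people are the negatives, so I should think about where mine will come from. Amino-terminal Inc fusions get wrongly dismissed when a missing colony halo is taken as the answer, since most of those fusions are secreted in liquid. Here all sixteen go straight into broth in both strains. Nothing is discarded on a plate, and the work order already gives me the evidence I need.

I'll work through it as written.

First, I'll harvest the exponential cultures, separate the fractions, bring each supernatant to 25 times the concentration of its pellet sample, and probe for Cya. I need to see that each fusion is made before I interpret an empty lane.

Second, I'll read the scheduled controls for each construct. CRP belongs in the pellet, which tells me the cells stayed intact. IpaD belongs in the ipaB supernatant, which tells me the apparatus was running. A construct with no expression, a bad control or release from mxiD stays open until I've repeated it.

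Third, I'll compare each supernatant with its own pellet. If a clear proportion gets out, and only from ipaB, I'll record a signal. If nothing gets out, or there is barely a trace beside a very heavy pellet band, I'll write "no signal detected."

Fourth, I'll settle faint bands from the reference lanes already on the gels. Release specific to ipaB and plainly above a similarly expressed cytosolic fusion is positive. Anything less is negative, except that I'll redo the run if the known substrate has failed as well.

So these blots are enough, and I have nothing to add to the design. I'll start the cultures and report which of the sixteen amino termini Shigella recognizes.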